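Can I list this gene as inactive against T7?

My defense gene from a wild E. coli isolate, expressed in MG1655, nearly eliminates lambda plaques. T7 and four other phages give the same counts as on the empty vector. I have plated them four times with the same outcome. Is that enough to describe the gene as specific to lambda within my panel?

Not yet. Plaques can form despite reduced progeny yield, however often you replate. Measure multiplication in broth for all six phages.

Infect matched, equally fast-growing defense and control cultures at 0.001 to 0.01 phage per cell. Sample at around three hours, after hundredfold amplification in the control but before its plateau. Remove cells and titer on a permissive, defense-free host. With equal inputs, log protection is log10(control titer / defense titer). Use at least three biological replicates.

Reproducibly lower yield supports defense in liquid. Until you check, write only "no reduction in plating efficiency."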